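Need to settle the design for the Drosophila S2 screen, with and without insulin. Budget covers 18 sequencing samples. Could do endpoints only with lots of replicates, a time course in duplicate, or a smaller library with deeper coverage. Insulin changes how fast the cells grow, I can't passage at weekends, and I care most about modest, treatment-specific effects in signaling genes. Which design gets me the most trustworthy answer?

Go with endpoints and six paired biological replicates, using six starting samples, six untreated endpoints and six insulin endpoints. Modest differences depend most on a good estimate of variation between cultures, which a duplicate time course gives you poorly.

1. Set up six independent pools, ideally from separate transfections. After selection, sample each and split it into the two arms, so that each comparison shares its starting population.

2. Pilot the insulin dose and measure both doubling times. Around 5 to 10 µg/mL is a common starting point, but choose the lowest dose giving a sustained response, checked by phospho-Akt. Use one serum lot throughout.

3. Passage on Monday, Wednesday and Friday with fresh insulin. Seed both arms lighter on Friday, staying at about 1 million cells per mL or above because S2 cells dislike being sparse.

4. Keep at least 500 cells per guide, preferably 1,000, through every passage and the genomic DNA PCR. Aim for about 500 reads per guide.

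5. Harvest at matched population doublings, around 15 to 20, even if that means different days. Otherwise general fitness genes deplete further in the faster arm and look insulin specific. Dividing by doublings afterward may not fix this, because depletion can lag or level off, and all six replicates would share the bias. Count at every split and freeze spare pellets, which lets you choose the best matched pair afterward.

6. Analyze insulin against control with replicate as a blocking factor. Plot the two arms' gene effects against each other and look for departures from a smooth fitted curve, using ribosomal genes to reveal leftover growth effects. InR, chico, Pten and foxo are useful pathway checks.

If twelve cultures at that coverage are too much to handle, keep the replication and switch to a signaling library with six to eight guides per gene, plus intergenic and essential controls. That is also the better choice if you already have the sublibrary and don't need discoveries outside it. I'd only pick the time course to separate early responses from later adaptation.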